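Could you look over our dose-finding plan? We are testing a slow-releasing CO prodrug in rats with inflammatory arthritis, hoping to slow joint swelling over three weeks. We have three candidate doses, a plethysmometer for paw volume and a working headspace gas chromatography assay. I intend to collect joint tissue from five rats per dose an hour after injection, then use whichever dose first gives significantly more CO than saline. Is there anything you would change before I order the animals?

I would let the swelling decide. Your assay reports all the CO in the sample, including the substantial amount the rat makes itself. Inflammation can induce heme oxygenase-1 and shift that background further. A slow donor may add too little at any moment to stand out, even while it is helping the joint. Your rule could therefore pass over a useful dose in favor of an excessive one.

First, check weight, behavior and carboxyhemoglobin in healthy rats. Use these to set a safety ceiling, without expecting them to predict benefit.

Next, treat arthritic rats for your three weeks, beginning with around six per group. Pair each dose with an equivalent amount of prodrug that has already released its CO. This comparison matters most, because saline cannot separate the action of CO from that of its carrier. If frequency is undecided, include concurrent groups that divide the same weekly amount differently.

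Measure paws repeatedly, blind to treatment. Over the period when swelling is increasing, fit log(paw volume) = a + b×day + c×treatment + d×day×treatment with generalized estimating equations, clustering on rat. Plot the data to check that straight lines are reasonable. The coefficient d estimates how treatment changes the rate of swelling.

Write down in advance how much slowing would be useful. Choose the smallest tolerated dose that delivers it and has a 95% confidence interval for d entirely below zero. Then check joint histology and a downstream inflammatory marker for agreement.

Keep joint CO as a descriptive measurement. You need about 16×(SD/difference)² rats per group to detect a rise, so an increment half the size of the SD requires about 64. A null result in five would not establish failed delivery.

This reasoning rests on limited experience in mice, so measure the background and spread in your own rats. Joint CO could guide later dosing if you first show that it follows the improvement in swelling.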